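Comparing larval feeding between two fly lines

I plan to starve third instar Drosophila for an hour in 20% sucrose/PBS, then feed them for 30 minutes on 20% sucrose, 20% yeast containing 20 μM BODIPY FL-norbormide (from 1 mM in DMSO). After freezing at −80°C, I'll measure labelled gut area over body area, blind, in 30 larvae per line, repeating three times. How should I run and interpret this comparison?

The tracer is part of the meal, so it is natural to ask whether it changes how much the larvae eat. Your food will contain 20 μM probe and 2% DMSO, against roughly 0.6 M sucrose and a large amount of yeast, both strong feeding stimulants. Both lines also receive the same mixture, so a modest attraction or aversion would shift them together. To create a false difference, the lines would have to respond quite differently to a minor ingredient in very appetising food within 30 minutes. Nothing here suggests that, and I would run the comparison as planned.

Use feeding-stage third instars of matched age, reared at similar density, because larvae stop eating as they begin to wander. Prepare one batch of labelled food per repeat and test both lines side by side, at the same temperature and time of day. The hour in sucrose mainly deprives them of protein, which is fine as a shared pretreatment. At 30 minutes, rinse off the food and freeze them promptly, keeping them shielded from light.

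Image all larvae in the same orientation with fixed, unsaturated settings. Set one threshold using a few larvae given unlabelled food, and apply it to every coded image. Keep larvae with empty guts in the dataset, since not eating is part of the result.

Calculate labelled gut area over body area for each larva, then compare the lines with repeat as a blocking factor. Show the three pairs of means and the difference with its confidence interval, rather than treating 90 larvae as independent experiments.

A consistently larger labelled fraction means that the line took in more food for its size during the test. Area measures gut filling, so report it as a relative index of intake. Similar values with a narrow interval would mean that the lines feed similarly under these conditions.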